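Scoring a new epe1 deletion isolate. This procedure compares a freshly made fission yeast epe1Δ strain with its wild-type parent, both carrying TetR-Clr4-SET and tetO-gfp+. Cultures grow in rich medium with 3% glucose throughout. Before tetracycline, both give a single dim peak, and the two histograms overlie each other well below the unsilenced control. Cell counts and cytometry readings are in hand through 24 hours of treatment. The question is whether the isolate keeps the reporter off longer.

1. Note the matching baselines. Late off fractions mislead when cells start less silenced, as can happen with git3Δ or low glucose. These cultures start equally silenced, so the standard analysis applies.
2. Fix one off gate at the 99th percentile of GFP-negative cells, so that all samples are scored alike.
3. Calculate retention as the 24-hour off fraction divided by the initial off fraction, which is meaningful because the starting states are comparable.
4. Compare by doublings as well as hours, since division rate affects decay. Report higher retention in the isolate as stronger memory.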